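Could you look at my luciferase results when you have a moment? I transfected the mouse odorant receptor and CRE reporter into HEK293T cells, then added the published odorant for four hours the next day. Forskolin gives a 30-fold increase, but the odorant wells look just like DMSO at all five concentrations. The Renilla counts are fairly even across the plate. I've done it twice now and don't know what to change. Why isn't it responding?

Most likely the receptor isn't reaching the cell surface. Most odorant receptors are retained in the ER in plain HEK293T cells. Your forskolin and Renilla results show that the transfection and reporter work, but neither depends on the receptor.

If you aren't already doing so, cotransfect RTP1S and use a receptor with an N-terminal Rho tag, the first 20 residues of rhodopsin. A reasonable start per well of a 96-well plate is 50 ng receptor, 10 ng RTP1S, 10 ng CRE reporter and 5 ng Renilla. Hana3A cells, which carry accessory proteins and Gαolf, are a good alternative, though I'd still add RTP1S. For stubborn receptors, a Lucy tag or cotransfected M3 muscarinic receptor can help.

The next suspect is the stimulation. Use fresh odorant, check that it is the same isomer as in the paper, and cover roughly 1 to 300 µM, going to 1 mM if it dissolves and Renilla holds up. Dilute it just before use in serum-free medium such as CD293, since serum can bind odorants. Seal the plate and keep the vehicle wells well away from the top doses, because vapour can activate neighbouring wells. Less likely, your clone differs from the published one, so compare the full sequence, and check that the pairing was shown in cultured cells rather than only in neurons.

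To tell these apart in one plate, run your receptor and a dependable one, such as mOR-EG with eugenol, each with and without RTP1S, plus empty vector. If only mOR-EG responds, the problem is your receptor or odorant. If neither does, suspect the accessory plasmid or stimulation conditions. Compare the DMSO wells too, as a raised baseline over empty vector suggests the receptor is already signalling.

If yours stays silent, stain live cells for the Rho tag to check surface expression, and ask the authors for their exact construct and cells. A real response may be only a few fold, well below forskolin.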